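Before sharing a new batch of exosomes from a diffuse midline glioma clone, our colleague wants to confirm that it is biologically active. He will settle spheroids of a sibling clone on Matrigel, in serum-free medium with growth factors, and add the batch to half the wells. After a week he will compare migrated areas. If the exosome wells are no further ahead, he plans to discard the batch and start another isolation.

This rule could throw away a good batch. In these spheroids, sibling exosomes do not detectably alter the migration of untreated cells, even over a week. The same concentration does partly restore migration when the cells are slowed by GW4869, a drug that reduces exosome release. He should revise the check as follows.

1. Confirm that GW4869 lowers vesicle release in the recipient clone while preserving viability. A concentration of 10 µM works for spheroids on Matrigel. Suppression will be variable and incomplete.
2. Take medium that has never been exposed to cells through the isolation procedure. This mock isolate is a sensible control for the wells without exosomes.
3. Set up four groups side by side: DMSO with mock, DMSO with exosomes, GW4869 with mock, and GW4869 with exosomes. Match the DMSO concentration throughout. Including the inhibited pair is the change that matters most.
4. Supply the batch at 10 µg of protein per mL and add it again every one to two days, treating mock wells on the same schedule. Keep the inhibitor present, including after medium changes.
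5. Image every spheroid at the start and then daily. Expect the drug to slow migration within two to three days.
6. Divide each migrated area by that spheroid's starting area, to allow for differences in initial size.
7. Judge rescue by comparing GW4869 plus exosomes with GW4869 plus mock, and set that gain beside the gain in DMSO. Recovery is partial, so the batch need not bring migration back to the vehicle level, and there is no fixed percentage it must reach.

Rescue would show that the batch supports movement under inhibition, without establishing that exosomes drive migration in untreated cells. He should keep the batch while he runs this plate and, if it rescues, share it with the description "supports migration in GW4869-treated sibling cells".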